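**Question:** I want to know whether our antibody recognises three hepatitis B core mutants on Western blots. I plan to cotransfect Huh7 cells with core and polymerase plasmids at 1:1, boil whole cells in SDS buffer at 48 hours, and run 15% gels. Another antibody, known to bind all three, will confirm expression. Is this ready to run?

**Best answer:** You are supplying a partner protein generously, and surplus can blur the differences an experiment seeks. In bacterial sensors, for instance, too much of the activator BjaR turns on the reporter without inducer, narrowing the gap between off and on.

Excess polymerase tends to keep core in the cytoplasm. For imaging, you would therefore start below one-fifth of the core plasmid's mass and compare against matched, similarly expressed wild type, which can itself be nuclear.

However, relocation only misleads a readout that depends on location. Your core may well move, but boiling whole cells puts nucleus and cytoplasm in the same lane. Keep your 1:1 mixture and run the blots as planned.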